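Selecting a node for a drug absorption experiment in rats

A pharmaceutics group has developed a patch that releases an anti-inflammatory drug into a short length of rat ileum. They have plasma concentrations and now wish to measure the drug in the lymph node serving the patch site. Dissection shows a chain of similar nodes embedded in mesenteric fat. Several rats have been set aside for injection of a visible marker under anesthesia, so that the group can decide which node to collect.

A node changes color when material deposited in the bowel wall enters nearby lymphatics and is carried downstream. The resulting picture reflects the material's behavior as well as the anatomy. A marker that wanders colors too much, and one that never enters the vessels colors no node at all.

Both failures occur in the mouse intestinal subserosa. Evans blue and Chicago blue at 2% drain in minutes but disperse too broadly to link one segment to its node. India ink and graphite remain at the puncture without visible drainage. Black Chinese calligraphy ink combines a confined deposit with arrival at the node in seconds, making it the first candidate to try. Another black ink is not an equivalent. Particle size, aggregation or binder might account for the difference, but the cause is unknown.

This ranking is qualitative and comes from mice, with one brand of each ink. Its use in rats must therefore begin with a pilot.

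1. Obtain calligraphy ink, preferably AMI, and use it as supplied, since no best dilution is established.
2. Expose the ileum and nodes of an anesthetized rat, and turn on the camera before injecting.
3. Advance a 29G needle horizontally under the serosa, bevel upward. Start with the mouse volume of 10 µl. A small pocket confirms placement outside the lumen.
4. Accept the ink if the spot remains compact while a vessel and node blacken within a minute. If well-formed pockets yield nothing, try another calligraphy ink before drawing anatomical conclusions.
5. Repeat at the patch position in fresh animals, following the vessel and photographing at one minute. Do not assume that mouse node numbering applies.
6. For confirmation, inject fluorescent antigen there in separate rats and examine individual nodes by flow cytometry after 24 hours. Labeled dendritic cells should lie in the mapped nodes.

Collect nodes individually for the drug assay, because uninvolved neighbors would dilute the measurement.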